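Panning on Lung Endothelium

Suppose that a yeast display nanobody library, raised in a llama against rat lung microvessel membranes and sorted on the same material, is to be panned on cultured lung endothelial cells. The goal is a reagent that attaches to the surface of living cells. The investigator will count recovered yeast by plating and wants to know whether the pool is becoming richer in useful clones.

The customary approach compares the pool with an irrelevant clone on the monolayer, but beating that clone shows only that the pool binds something in the well. The well contains extracellular matrix as well as cells.

Immune lamprey libraries raised and sorted against brain microvessel membranes can start with about threefold higher recovery on matrix than on cells. This is established for yeast applied first to dextran sulfate-treated matrix and then to mouse bEnd.3 cells. A lung nanobody pool may behave similarly, so subtract on matrix from the outset.

1. Grow the lung cells to about 90% confluence, then culture them for 4–6 days with 5% dextran sulfate of about 500 kDa to promote deposition.
2. Decellularize without enzymes and confirm that matrix remains.
3. Working at 4°C from here on, block this plate and a normally cultured, confluent cell plate for 30 minutes in PBS with 1% BSA.
4. Rock about 0.85 × 10⁶ induced yeast per cm² on the matrix for two hours.
5. Collect unbound yeast with two washes, move them immediately to the cells, and rock for two hours.
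6. Wash three times and recover the bound yeast.
7. For each substrate, divide yeast recovered by yeast applied, and follow both fractions across rounds.

With the lamprey system, cells can lead more than tenfold within three rounds, although selection on cells alone might account for much of that change.

To find out whether subtraction can be dropped, apply equal samples in parallel to matrix, live cells and blocked empty wells, in triplicate, alongside an irrelevant clone. Subtract if matrix recovery clearly exceeds both controls. Pan directly if only cell recovery exceeds them and staining shows that matrix survived the washes. With any other outcome, keep the matrix step in every round.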